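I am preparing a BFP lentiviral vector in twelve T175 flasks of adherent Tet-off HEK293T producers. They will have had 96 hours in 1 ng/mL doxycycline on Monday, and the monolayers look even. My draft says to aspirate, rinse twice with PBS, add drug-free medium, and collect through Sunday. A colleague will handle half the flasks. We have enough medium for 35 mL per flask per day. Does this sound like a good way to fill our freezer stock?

The two PBS rinses stand out, and I would delete both. These cells hold on weakly, and you need them attached until Sunday. Washing tends to give less vector overall and more variation, probably because each person loosens the layer to a different degree.

You also have very little drug to remove. If 0.5 mL stays behind and you add 35 mL, the medium contains 1 × 0.5 / 35.5, or about 0.014 ng/mL, leaving aside what the cells hold.

On Monday, aspirate gently and immediately run 35 mL of warm doxycycline-free complete medium slowly down the wall. On Tuesday, throw that medium away and refeed. From Wednesday, harvest and refeed daily, stopping when cell loss becomes substantial.

Record infectious titer and detached cells each time. Assess each flask by its summed titer × volume divided by 175 cm², since Wednesday's titer alone can mislead.

Support for this comes from a single producer pool. If yours is a different line, compare a few rinsed flasks with the rest, sharing both treatments between the two of you.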